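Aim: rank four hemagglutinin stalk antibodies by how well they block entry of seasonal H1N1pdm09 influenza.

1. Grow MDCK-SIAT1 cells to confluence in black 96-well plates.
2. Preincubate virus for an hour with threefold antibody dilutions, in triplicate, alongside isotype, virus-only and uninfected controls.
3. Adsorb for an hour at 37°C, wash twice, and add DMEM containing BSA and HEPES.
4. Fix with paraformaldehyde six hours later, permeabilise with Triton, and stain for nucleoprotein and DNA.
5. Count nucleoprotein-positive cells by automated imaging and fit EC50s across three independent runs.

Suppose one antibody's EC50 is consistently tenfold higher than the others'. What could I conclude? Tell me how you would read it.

A virion in this assay spends an hour collecting antibody, attaches to a cell, and enters an endosome, where acid triggers hemagglutinin to refold. Stalk antibodies mainly block that refolding, so the first question is whether they are still present when it matters. Washing removes free antibody, but bound antibody travels inward with the virus, and much of the uptake happens during the warm adsorption hour. An antibody that lets go quickly, or loses its grip in acid, could score poorly, but that would be a real weakness in blocking entry.

The absence of trypsin might look like a problem. However, a normally prepared infectious stock already carries cleaved hemagglutinin, so it can enter without help. Its progeny should remain largely uncleaved, and the short incubation leaves little time for spread anyway. Effects on release or on cleavage of new hemagglutinin are therefore unlikely to distort the counts.

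I also considered whether the cells would show infection by fixation. Roughly six to seven hours is normally enough for newly made nucleoprotein to give a strong signal, well above that from incoming particles stranded in endosomes. Triton gives the stain access to the nucleus. Because the test antibodies meet the virus outside the cell and are then washed away, they have little opportunity to affect later steps, while the isotype control and DNA stain would reveal nonspecific inhibition or cell loss.

I would go ahead as planned and read the result as showing that this antibody is very likely about tenfold less potent at blocking entry of this virus into these cells. I am fairly confident of that ranking. It would not tell you whether affinity, epitope access or acid sensitivity is responsible, or whether the antibody would protect less well in an animal, where Fc functions also contribute.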